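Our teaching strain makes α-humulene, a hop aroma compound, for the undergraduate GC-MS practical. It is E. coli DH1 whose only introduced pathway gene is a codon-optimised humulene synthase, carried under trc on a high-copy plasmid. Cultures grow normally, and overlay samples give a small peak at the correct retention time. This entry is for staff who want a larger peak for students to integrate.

Most people would first increase precursor supply, and that is sensible here. Moving the synthase to T7 in a DE3 host takes priority when an introduced mevalonate pathway delivers farnesyl diphosphate (FPP) faster than the enzyme can use it, allowing the surplus to inhibit mevalonate kinase. This strain has only its native MEP pathway, which supplies little FPP and has no mevalonate kinase.

1. Keep the present host and synthase plasmid, because the product peak shows that they work.
2. Add dxs, idi and ispA on a compatible plasmid under a moderate promoter. These genes increase entry into the MEP pathway and conversion of its products to FPP.
3. Grow three cultures beside three empty-vector controls, so that a real gain can be distinguished from flask variation.
4. Add a solvent overlay at induction, because humulene is volatile.
5. Multiply the measured overlay concentration by the remaining overlay volume and divide by the aqueous volume. This makes the flasks comparable despite evaporation.
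6. Freeze stocks of the better producer, so that every class starts from the same material.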